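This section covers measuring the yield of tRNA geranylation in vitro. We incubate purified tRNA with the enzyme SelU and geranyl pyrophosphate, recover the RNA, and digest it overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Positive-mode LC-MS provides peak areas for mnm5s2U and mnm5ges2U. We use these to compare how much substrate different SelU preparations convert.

1. Search the entire chromatogram at m/z 458.1 and 594.2 (±0.2), because digestion can release both nucleosides as unidentified products 154 Da heavier. Vanishing dinucleotides and good spike recovery do not exclude this.
2. Check isotopes, base fragments and enzyme-only blanks, since supporting evidence is slim.
3. Total each target's free, heavier and dinucleotide (+306.025 Da) forms, dividing each area by its own response factor, because omissions can distort yields.
4. Call yields semiquantitative if you assume equal responses, since nucleoside standards calibrate only free forms.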